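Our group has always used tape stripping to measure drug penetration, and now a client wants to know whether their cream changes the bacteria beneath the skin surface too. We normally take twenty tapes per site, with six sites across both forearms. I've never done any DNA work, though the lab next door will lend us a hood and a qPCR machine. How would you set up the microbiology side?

I'd keep your stripping method and start with total bacterial 16S qPCR, piloted on three or four untreated volunteers. Forearms carry few bacteria, so first find the depth at which signal disappears into background. Bacteria live mainly in the outer layers, and on the upper buttock their DNA can be undetectable by about 15 strips. That doesn't hold everywhere, so plan provisionally on about 10 for your deep comparison, then use the deepest level reliably above blanks in your pilot.

Use gloves, clean forceps and consistent pressure. Keep tape 1 separate, pool tapes 2 to 5, 6 to 10, 11 to 15 and 16 to 20, and freeze at minus 80°C. Curl tapes adhesive side inward, extract with a bead-beating kit and elute in about 50 µL. Run 2 µL in triplicate with a standard curve, unused tapes, extraction blanks and no-template controls. Handle standards away from the hood.

For the study, randomise cream, vehicle and untreated sites on each arm, and compare within each person. Spike known bacteria onto tapes with and without cream, since poor extraction or inhibition can mimic an antibacterial effect. Cream also changes how much skin each tape lifts, so check that on parallel strips.

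If deep tapes match the blanks, use a shallower pool, pool more or try the upper back. Tell the client that tapes sample the stratum corneum and that qPCR also counts dead bacteria. Add culture if they care about killing, or outsource 16S sequencing if they want to know which bacteria change.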